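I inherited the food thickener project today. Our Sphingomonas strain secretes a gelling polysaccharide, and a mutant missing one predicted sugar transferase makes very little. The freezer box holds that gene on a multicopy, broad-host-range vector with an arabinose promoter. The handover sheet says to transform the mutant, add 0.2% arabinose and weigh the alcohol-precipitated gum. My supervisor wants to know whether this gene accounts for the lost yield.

If I follow the sheet and get little gum, I won't know why. The gene could be wrong, or surplus transferase could be suppressing production. Background expression alone might be sufficient, so my first real test is the flask without inducer.

I need mutant and parent, each carrying either the gene or empty vector. I'll start them without arabinose, use glucose-free assay medium to avoid possible repression, and split them across zero, 0.002%, 0.02% and 0.2% arabinose. I'll track growth and collect at the same phase, expressing gum per unit cell density.

At each dose, percent rescue is 100 × (mutant with gene − empty-vector mutant)/(empty-vector parent − empty-vector mutant). Repeatable rescue at zero answers my supervisor's question. If inducing the gene makes the parent grow or produce worse than its vector control, I can't interpret a failure at that dose.

The precedent is a single gene in another genus, so ours may well need arabinose. If nothing rescues, I'll try a single copy with its own promoter.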